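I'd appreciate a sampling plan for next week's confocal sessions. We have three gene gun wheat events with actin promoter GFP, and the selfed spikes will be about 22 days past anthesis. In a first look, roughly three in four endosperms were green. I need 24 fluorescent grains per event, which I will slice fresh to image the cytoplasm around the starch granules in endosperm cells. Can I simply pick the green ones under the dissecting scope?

Yes, pick the green ones. Sorting bombarded wheat this way becomes misleading when it is used to predict expression in seedlings, which can stay dark despite a bright endosperm. You will be imaging the very endosperm that you scored, so the sort directly measures what you need. No germination test or correction is called for.

1. Collect about 45 grains per event. At three quarters positive, you should have around 34 green ones, which leaves room for chance variation and damaged slices.
2. Examine untransformed grains of the same age to establish background, and keep those settings for sorting.
3. Expose a little endosperm in each grain and retain those with a clear signal. Looking at the cut face avoids confusion with fluorescence from the outer layers.
4. Keep the grains moist, and slice each one just before mounting it.
5. Image 24 per event, focusing below the damaged surface cells, and include an untransformed slice in every session.

Record the event and spike for each image, since brightness can differ between events.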